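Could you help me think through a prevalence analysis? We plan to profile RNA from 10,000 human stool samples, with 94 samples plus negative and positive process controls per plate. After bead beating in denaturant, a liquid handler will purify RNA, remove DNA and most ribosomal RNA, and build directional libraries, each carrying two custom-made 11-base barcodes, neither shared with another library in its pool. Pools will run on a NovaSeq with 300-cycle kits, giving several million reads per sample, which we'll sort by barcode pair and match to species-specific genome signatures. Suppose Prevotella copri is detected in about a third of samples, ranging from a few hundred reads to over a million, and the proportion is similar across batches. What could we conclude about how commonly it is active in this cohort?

Let's start with the weakest positives, since a few hundred reads could conceivably leak from a sample with a million. Similar prevalence across batches wouldn't exclude that, because a steady leak would recur in every batch.

Barcode switching does happen on a NovaSeq, but each library has two unshared barcodes, so a single switch produces an invalid pair that we discard. If we allow roughly 1% switching at each end, about one read in ten thousand switches twice, and only around a hundredth of those form a valid pair in a 96-library pool. That gives us roughly one misassigned read per million, spread across the pool, far short of hundreds in one sample.

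We should also consider transfer between wells before barcoding. A few parts in ten thousand from a rich neighbour could produce a weak positive. Our negative controls differ from stool in having almost no competing RNA, so they should reveal widespread carryover readily, although they can miss isolated splashes. To move prevalence from a third to a quarter, we would need about 800 false positives. That would be hard to hide across more than a hundred negative controls, and we could also see weak positives clustering beside strong ones.

With those controls behaving normally, we can conclude that about a third of the cohort has detectable P. copri RNA, indicating current or recent activity, at widely varying relative levels. That figure applies to the sampled stool at this sequencing depth, so rarer or dormant carriage may go uncounted.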